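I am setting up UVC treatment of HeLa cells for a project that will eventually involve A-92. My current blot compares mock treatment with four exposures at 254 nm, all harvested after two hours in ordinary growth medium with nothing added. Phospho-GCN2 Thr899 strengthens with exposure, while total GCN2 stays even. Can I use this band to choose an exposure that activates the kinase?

Yes, go ahead and use Thr899. Divide the phospho-GCN2 signal by total GCN2, compare each exposure with the mock sample, and choose one that gives a clear, repeatable increase while the cells remain in acceptable condition. Make sure the bands are not saturated.

This band can mislead when it is used to judge inhibition by A-92. That drug can prevent eIF2α phosphorylation at doses that leave autophosphorylation largely untouched, tempting people to add too much or declare it inactive. Your cells were in plain medium, and you are asking whether UV activated GCN2. No inhibitor is present to separate the two readouts, and autophosphorylation answers your question.

When you reach the A-92 stage, keep this exposure and timing, and find the lowest concentration that stops the induced increase in phospho-eIF2α (Ser51) without elevating it in mock-treated cells. Reports of the mismatch are inconsistent, so check it then in your own HeLa cells alongside a GCN2 knockdown. Your present blot can be read in the usual way.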